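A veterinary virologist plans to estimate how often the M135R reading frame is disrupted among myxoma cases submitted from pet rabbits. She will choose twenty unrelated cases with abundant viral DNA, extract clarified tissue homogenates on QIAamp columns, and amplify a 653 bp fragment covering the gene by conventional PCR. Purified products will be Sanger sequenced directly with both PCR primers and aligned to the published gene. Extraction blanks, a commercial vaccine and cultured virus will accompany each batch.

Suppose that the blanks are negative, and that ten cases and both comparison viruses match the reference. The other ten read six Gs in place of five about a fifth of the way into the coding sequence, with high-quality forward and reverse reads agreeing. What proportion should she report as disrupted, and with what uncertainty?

She should report 10 of 20 cases, or 50%, as disrupted, with an exact 95% binomial confidence interval of about 27% to 73%.

One extra G shifts the reading frame, and a shift a fifth of the way into the gene means that most of the normal protein cannot be made.

Polymerase slippage is a natural thought with any single-base run, but five Gs is short and is normally copied accurately. Direct sequencing reads the consensus of many molecules, and with abundant template an occasional slip remains a small minority. Substantial stutter would give overlapping peaks beyond the run, whereas these reads are clean and agree in both directions. The same run also reads correctly in ten other cases and both comparison viruses, and the negative blanks argue against contamination. The insertion can be accepted as present in the viral DNA.

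The meaningful uncertainty therefore comes from sampling only twenty cases, and the estimate applies to submitted pet rabbit cases with abundant viral DNA.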